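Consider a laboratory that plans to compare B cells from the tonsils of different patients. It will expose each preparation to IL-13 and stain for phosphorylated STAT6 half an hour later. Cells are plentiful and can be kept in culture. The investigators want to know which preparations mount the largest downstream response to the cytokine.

An early signal does not ensure a later response. Blood B cells from an occasional donor phosphorylate STAT6 strongly without going on to induce CD23. The evidence for this is sparse, and tonsil cells need their own check.

Culture each preparation for one day with and without IL-13. Among viable B cells, calculate induction as the treated CD23-positive percentage minus the untreated percentage, and plot it against the early signal. Where the two agree, phosphorylation is a fair substitute. Where they conflict on repetition, compare the preparations by CD23 induction.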